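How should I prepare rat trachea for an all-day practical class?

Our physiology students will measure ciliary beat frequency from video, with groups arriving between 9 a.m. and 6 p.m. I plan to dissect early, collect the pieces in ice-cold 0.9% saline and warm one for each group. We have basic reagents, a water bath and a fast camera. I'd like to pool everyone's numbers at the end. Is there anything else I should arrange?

The ice-cold saline is what catches my eye. In mouse trachea it immediately stops a large share of the ciliated cells, approaching half. Warming it isn't enough, because beating in plain saline dies out within hours. Potassium and glucose are the additions that count.

The following recipe rests on limited mouse evidence, covering frequency alone, so treat it as untested in rats.

1. Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, giving 150, 4.15 and 10 mM. Without glucose, expect slowing after about two hours. Leave out calcium, magnesium and buffer unless an exercise depends on calcium or controlled pH.

2. Use this liquid for dissection, storage and imaging. Keep the pieces at 37–37.5 °C without added CO₂, for no more than twelve hours. Skip the refrigerator, as hours of cold can cost about half the beating cells even with potassium present.

3. Have students capture one second at about 300 frames per second to measure frequency.

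4. Have them add 1 µm beads, capture ten seconds at 30 frames per second, and count beating cells per field. Isolated survivors in damaged tissue can show a perfectly normal frequency.

5. Divide each bead's net displacement by its path length. Fresh mouse tissue gives more than 0.9, whereas about 0.2 means Brownian motion. Flow may weaken late in the day even in complete medium.

6. Log the time since dissection and plot the class results against it rather than pooling them. Mouse cilia accelerate by roughly a third in this bath, for unknown reasons, and richer medium doesn't remove the rise. Any treated piece needs an untreated partner from the same rat, filmed at the same time.

7. Before term, run the whole schedule alongside pieces in L-15 with 10% fetal bovine serum. Check drift, flow, viability and pH, and adopt the simple bath only if it holds up.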